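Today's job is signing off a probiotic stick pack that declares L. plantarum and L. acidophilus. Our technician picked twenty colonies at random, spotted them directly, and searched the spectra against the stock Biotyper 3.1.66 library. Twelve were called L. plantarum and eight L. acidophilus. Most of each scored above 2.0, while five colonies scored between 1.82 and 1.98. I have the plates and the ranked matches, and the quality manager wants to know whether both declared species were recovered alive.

Do those five lower scores need special handling? With supplement colonies smeared directly and searched on this library, the result to distrust is L. zeae at 1.7 to 2.0. That usually turns out to be L. rhamnosus, which can miss its own entries even though it has plenty. An L. casei call can hide it too. Had I seen a weak L. zeae call, L. rhamnosus PCR would be my first test.

But the names here are L. plantarum and L. acidophilus. Neither belongs to that cluster of close relatives, and a modest score alone gives me no reason to suspect a different species. Weak calls for other probiotic species are generally right. I can read this run in the ordinary way.

First, I'll check that the calibration standard and run controls passed, and that the spot positions agree with the worksheet.

Second, I'll look over the ranked matches for the five weaker colonies, as I would on any run, to see that the leading hits are consistent.

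Third, I'll respot those five with 70% formic acid, which may improve their spectra. Any that stay below 2.0 will keep their names, marked as lower-confidence identifications. The conclusion doesn't depend on them, because each species already has several colonies above the usual threshold.

Fourth, I'll compare the names with the label. Both declared species are there, and both grew on plates, so both were alive. With nothing missing, I have no need for extra picks or for PCR on pooled growth and powder.

Finally, I'll write the report, giving the preparation, library version and scores. Provided the controls passed, it will say that viable L. plantarum and L. acidophilus were recovered, in agreement with the label. I'll note that twenty picks cannot exclude a rare additional organism, and send it to the quality manager.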